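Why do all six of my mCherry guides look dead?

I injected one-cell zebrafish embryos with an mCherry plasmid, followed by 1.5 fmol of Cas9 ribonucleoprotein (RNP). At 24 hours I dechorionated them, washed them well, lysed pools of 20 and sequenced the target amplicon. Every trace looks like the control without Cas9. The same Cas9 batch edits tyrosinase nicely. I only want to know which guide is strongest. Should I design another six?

Best answer: Retest these first, using nuclear DNA. Your lysate includes cytoplasmic plasmid, which probably escapes editing and cannot be washed off. If a fraction f of the template is nuclear and the rest is intact, you observe only f times the nuclear editing.

Inject 10 pg of plasmid into the cell, then about 3 fmol of RNP, double your present dose, into the yolk. At 24 hours, wash 20 dechorionated embryos and homogenize them in 20 µL of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Working at 4°C, spin at 10,000 × g for 8 minutes and save the supernatant. Resuspend the pellet in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat the cushion once. Digest the nuclei with proteinase K, heat-inactivate, amplify with backbone primers and analyze with TIDE.

Evidence is limited and the dilution's size is unknown, so sequence the supernatant too, to check that the nuclei are enriched for edits.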